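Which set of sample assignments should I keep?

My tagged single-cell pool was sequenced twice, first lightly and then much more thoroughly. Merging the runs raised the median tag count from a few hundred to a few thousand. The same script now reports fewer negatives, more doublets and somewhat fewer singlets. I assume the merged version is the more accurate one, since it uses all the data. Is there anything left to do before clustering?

Yes, find out which caller your script uses. If it is HTODemux or GMM-Demux, treat those additional doublets as probable mistakes. Both can deteriorate once depth passes an optimum, even though they refit their cutoffs. Your droplets held the same cells in both runs, and fewer negatives does not establish better accuracy.

First, work out how many doublets you should see. For every 1,000 cells recovered, allow 0.8% on a standard 10x chip or 0.4% on a high-throughput one. Multiply that total by one minus the sum of squared sample shares, since pairs within a sample are invisible. For instance, 10,000 cells on a standard chip, split 40:30:20:10, give 8% × (1 − 0.30) = 5.6%.

Second, process the merged counts with CellBouncer's demux_tags or deMULTIplex2. This is the change most likely to help, and either is my preference beyond about 100 counts per cell. At that point further reads are mainly useful for noisy libraries.

Third, plot doublet fraction against depth for the old and new callers. Use one barcode list, the full data, and triplicate subsamples at several fractions spanning 0.1% to 50%. The caller whose line climbs above your estimate is overcalling. This plot matters because the effect is only thinly documented, in lipid tagging, and antibodies might behave otherwise. Redraw it if you ever add reads.

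Fourth, if your samples have different genotypes, use the agreement of several genetic demultiplexers as a reference for precision and recall. Look particularly at whether the cells that changed status contain just one donor.

Finally, don't simply pick whichever tool reports the fewest doublets. Real ones can slip through hashSolo, or hashedDrops with a reduced confident.min. Count unassigned cells too, because hashedDrops at its defaults can abandon perfectly good ones.

If the script's caller cannot be changed, try thinned counts or a stricter cutoff and run these checks again.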